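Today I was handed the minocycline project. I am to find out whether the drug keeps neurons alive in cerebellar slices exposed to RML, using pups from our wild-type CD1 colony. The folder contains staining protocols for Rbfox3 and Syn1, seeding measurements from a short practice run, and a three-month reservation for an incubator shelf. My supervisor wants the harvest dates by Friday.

Neuron loss in wild-type slices lags prion buildup by about two months, much as it does in the mouse. If load flattens around day 77, I should not expect measurable damage until about day 140. My three-month reservation would end with nothing to rescue. Well-kept slices can reach day 168, so I will extend it and save most inserts for days 140 and 168. That onset is only loosely established, so I will also sample monthly. Before I judge minocycline, untreated infected slices must show loss against equally old mocks.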